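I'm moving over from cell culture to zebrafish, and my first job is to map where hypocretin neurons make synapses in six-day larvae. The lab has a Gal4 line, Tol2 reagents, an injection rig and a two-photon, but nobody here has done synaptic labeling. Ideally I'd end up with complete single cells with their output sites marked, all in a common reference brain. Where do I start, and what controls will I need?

Start by injecting a Tol2 UAS construct carrying both synaptophysin-GFP and a red membrane marker into your Gal4 embryos. Mosaic expression gives you single cells with their arbors and output sites. Request an existing zebrafish construct, and read Appelbaum and colleagues (2010), who imaged synaptophysin in hypocretin axons.

Inject about 1 nl at the one-cell stage, with 10 to 25 pg of plasmid and 25 pg of transposase mRNA, lowering the DNA if too many cells label. Plan on a few hundred embryos per session, ideally nacre to reduce pigment. Screen at three days. At six, anesthetize, mount in 1.5% low-melting agarose and take 1 µm steps, following the axon into the spinal cord.

Then fix, stain for both tags and total ERK, reimage by confocal, and register the ERK channel to Z-Brain with ANTs or CMTK. Trace in Fiji's SNT. A pan-neuronal marker in a spare color would let you register live instead.

For controls, confirm the driver with hcrt in situ or HCR, check puncta against an endogenous presynaptic marker such as SV2, and measure registration error at landmarks. Image twice, minutes apart, to exclude moving transport packets. Favor modest expressers and compare their arbors with membrane-only cells, since overexpression can distort labeling. Keep imaging time consistent, because these neurons' synapse numbers vary over the day.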